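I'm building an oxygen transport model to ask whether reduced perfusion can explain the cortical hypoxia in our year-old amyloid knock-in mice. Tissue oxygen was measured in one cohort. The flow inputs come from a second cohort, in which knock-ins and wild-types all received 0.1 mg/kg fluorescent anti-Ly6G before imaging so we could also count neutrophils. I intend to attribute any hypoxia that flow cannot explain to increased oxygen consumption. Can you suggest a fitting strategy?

Secure antibody-free flow inputs before fitting consumption. That small dose spares neutrophils yet can increase perfusion in amyloid mice, probably by helping stuck cells detach, with no evident benefit to wild-types. Despite matched injections, you may be pairing partly restored flow with untreated oxygen levels. The fit would then blame metabolism for hypoxia caused by poor supply.

The effect is not well established and labs have had differing results, so test it in year-old mice of both genotypes. Measure baseline flow, inject your label or vehicle, and remeasure the same regions over your original imaging window. Test whether the treatment response depends on genotype.

Use the baseline flows as your preferred inputs. To retain the older data, divide knock-in flows by 1 + a and wild-type flows by 1 + w, where a and w are the respective fractional rises after allowing for vehicle drift. Confirm that the corrected deficit resembles the baseline one, and refit across its uncertainty range.

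Until then, describe your input as a post-anti-Ly6G deficit, probably underestimated, and leave the unexplained hypoxia unassigned.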